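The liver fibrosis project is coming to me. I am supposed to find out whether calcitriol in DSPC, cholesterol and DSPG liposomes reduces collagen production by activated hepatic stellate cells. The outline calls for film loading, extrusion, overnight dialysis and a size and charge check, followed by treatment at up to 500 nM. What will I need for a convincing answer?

A quick verdict of "no antifibrotic effect at 500 nM" could really describe about 10 nM. This DSPC recipe loses all but about 2% of its calcitriol and still passes the planned checks.

My main change is to use DOPC, with which about 60% stays. I'll add 150 µg calcitriol in ethanol to about 3 mg of lipid, dry, hydrate and extrude. Dialysis will run overnight at a 100 kDa cutoff against 400 mL of 10 mM phosphate buffer, pH 7.4.

Every batch then needs reversed-phase HPLC at 252 nm. Loading is the final concentration as a percentage of the concentration before extrusion, and the final concentration sets my dilutions. I'll also measure lipid to see whether the stellate cells can tolerate the lipid and volume needed for 500 nM.

Better recovery doesn't guarantee activity, so free calcitriol goes on the same plate, along with lipid-matched blanks to reveal any effect of the carrier on collagen. I'll begin with a fresh DOPC batch and treat the cells once its drug content is in hand.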